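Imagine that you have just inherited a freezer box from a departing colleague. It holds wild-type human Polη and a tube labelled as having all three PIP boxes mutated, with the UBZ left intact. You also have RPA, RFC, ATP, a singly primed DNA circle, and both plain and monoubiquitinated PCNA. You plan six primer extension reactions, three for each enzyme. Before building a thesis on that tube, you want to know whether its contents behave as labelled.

Begin by predicting the gel. Many of you will draw the mutant's PCNA lane equal to its no-clamp lane, then add a little product for ubiquitin. With that drawing, you would throw away a perfectly good tube. Both clamp lanes should be weaker.

Why should a ring affect an enzyme that has lost its binding motifs? Once loaded, the ring is part of the substrate, and it seems to get in the way of the primer end. Wild type copes by using PIP1 and PIP3, close to its catalytic domain, so it gains from PCNA and gains more from the ubiquitinated form. PIP2 binds well but cannot clear the obstacle alone. The UBZ helps only when some PIP box survives, and here none does.

Now set up the reactions. Use 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and, where included, 20 nM PCNA trimer. Supply ATP and dNTPs, with 50 mM NaCl and 10 mM magnesium chloride, and incubate for 10 minutes at 30°C. Make sure you get enough product without clamp to see a loss.

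Draw one line across the gel and find the fraction of each lane's primers above it. Divide the clamp fractions by that enzyme's no-clamp fraction.

Read the controls first. Does the mutant alone match a reference preparation? Then its catalysis is sound. Is wild type stimulated? Then clamps were loaded. If both mutant ratios are also below one, keep the tube. Equal lanes send you to check loading and saturation, and stimulation suggests a wrong or contaminated protein. You can omit RFC to see whether the inhibition needs loading.

Remember that obstruction is an inference and the evidence is thin and qualitative. Get your cutoffs from verified replicates, and do not assume the same result with other protein ratios, on linear DNA or in cells.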